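If you study drug metabolism, you expect that whatever drug leaves your incubation was transformed by enzymes. With a greasy drug, though, much can go missing even when the enzymes lack their cofactor. Sticking to surfaces may contribute, but why the loss differs between preparations is unknown.

Now take complex I, a respiratory enzyme assayed by its consumption of NADH. Purified from yeast, it can bring along another NADH consumer, which makes an inactive mutant seem to work. The chemistry is different, but the bookkeeping is identical: several losses are entered under one heading.

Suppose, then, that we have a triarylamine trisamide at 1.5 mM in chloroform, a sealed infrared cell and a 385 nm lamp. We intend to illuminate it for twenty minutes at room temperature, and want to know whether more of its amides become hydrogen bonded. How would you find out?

You may be tempted to watch the starting signal fade. But fading records every process that removes it. The free N–H band is our drug or our NADH, and the uninvited consumer is photo-oxidation, so we would credit light with too much bonding. What no analogy tells you is how much. A few percent of radical cations can disturb the spectra of several times as many molecules, apparently by mixed-valence association.

After illumination, then, free N–H loss tells you only the most bonding there could be. Measure just before exposure, keep a dark twin, and collect full spectra as you go. Don't be persuaded by red shifts alone, because oxidised species absorb near 3200 and 1566 cm⁻¹. Look for growth at 3290 and 1655 cm⁻¹ beyond the twin, and require prompt scattering to agree before you say "assembly".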